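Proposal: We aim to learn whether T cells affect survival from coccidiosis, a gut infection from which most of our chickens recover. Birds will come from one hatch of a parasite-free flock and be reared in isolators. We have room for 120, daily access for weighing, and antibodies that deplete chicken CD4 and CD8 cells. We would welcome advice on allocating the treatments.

Review: Prior exposure would be the customary objection, but a clean flock reared in isolators disposes of it.

Your harder choice arises because the thing being removed comes in parts that influence each other. An incomplete system can malfunction in ways that vanish when still more is taken away. RNA biologists meet this when trimming a molecule: a medium-length fragment misfolds while a shorter one folds correctly, probably because strands deprived of their partners pair with the wrong ones.

A bird left with one subset could resemble that medium-length fragment. If you economized by giving only the two antibodies together, you might see ordinary survival and wrongly declare both subsets irrelevant. Certain immunodeficient mice can survive a viral infection better after double depletion than after either single one. Nobody knows why, and other mouse models behave differently, so whether chickens do it must be checked.

Please don't make combined depletion the first screen. Start four groups together, receiving isotype, anti-CD4, anti-CD8 or both, with 25 birds each for survival and five for confirming depletion in the gut. Compare each depletion with control at 0.05/3, and the singles with the double in further corrected tests. Record weight recovery and late parasite shedding, either of which can change without extra deaths. These numbers detect only large effects, so stop only if all three confidence intervals exclude differences worth pursuing.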